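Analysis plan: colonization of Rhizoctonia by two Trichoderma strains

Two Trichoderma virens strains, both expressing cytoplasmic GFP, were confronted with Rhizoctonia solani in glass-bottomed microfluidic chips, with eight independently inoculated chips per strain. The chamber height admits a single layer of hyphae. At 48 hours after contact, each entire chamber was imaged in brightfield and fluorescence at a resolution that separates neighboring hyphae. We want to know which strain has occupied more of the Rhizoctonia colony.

Colonization will be measured as fluorescent hyphal area in the existing images.

Area becomes a poor guide when growth can escape the camera. On an agar plate, Trichoderma may advance underneath its host or build a thicker mat within the same outline, and comparing amounts then calls for harvesting the whole host colony for absolute qPCR. These chambers hold one layer of individually resolved hyphae. Nothing can lie beneath the host, and denser growth appears as additional hyphal area, so imaging answers the question.

1. Code the files so that the analyst does not know the strain, and apply the same illumination and background corrections throughout.
2. Trace the Rhizoctonia colony boundary in brightfield, using one written rule for every chip.
3. Segment Trichoderma in the fluorescence channel, leaving the gaps between hyphae unfilled. Check the masks against brightfield to confirm that both strains are detected fully, even if one is dimmer.
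4. Calculate percent occupancy as 100 × Trichoderma area inside the boundary / total area inside the boundary. Report both areas too, since a smaller host colony can raise the percentage.
5. Combine the image tiles into one value per chip. The chip is the replicate, giving eight values per strain.
6. Plot all values and compare the strains with Welch's t-test. Report the mean difference in percentage points with its 95% confidence interval.
7. List any chips excluded for leaks, bubbles or failed focus, making those decisions before the codes are revealed.

The conclusion will describe occupation of the host colony in these chambers at 48 hours. Whether either strain kills the host or protects plants is a separate question.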